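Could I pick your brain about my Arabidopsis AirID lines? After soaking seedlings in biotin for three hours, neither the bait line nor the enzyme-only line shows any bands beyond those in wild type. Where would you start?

I'd start with longer labelling, since AirID is slow at plant growth temperatures and both lines are blank. Briefly vacuum infiltrate seedlings with 50 and 500 µM biotin, then sample at 3, 8 and 24 hours alongside wild type. Rinse well in cold water before harvesting.

Meanwhile, blot your existing extracts for the tag. If the protein is weak or absent, screen more independent lines. The endogenous biotinylated bands should also be clear in wild type; if they're faint, block with BSA and use fresh streptavidin-HRP.

If expression is good but 24 hours gives nothing, try a streptavidin pulldown on the bait line and blot for the tag to catch weak self-labelling, desalting first because free biotin competes for the beads. Judge the enzyme-only line by labelling of other proteins, since unfused AirID may not detectably label itself even when active. Should the bait pulldown fail too, I'd move to TurboID, which is well established in Arabidopsis.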